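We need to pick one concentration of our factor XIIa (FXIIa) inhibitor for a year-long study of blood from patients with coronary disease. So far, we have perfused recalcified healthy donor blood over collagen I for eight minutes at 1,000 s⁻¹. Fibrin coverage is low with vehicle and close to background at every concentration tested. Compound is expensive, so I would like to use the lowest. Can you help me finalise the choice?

Your curve may be flat because there was hardly any fibrin to lose. Partial and full inhibition then look alike, and you could spend a year underdosing. Repeat the series with collagen plus immobilised tissue factor (TF) as the deciding surface. Although TF is expected to bypass FXIIa, fibrin formed on it can stay partly FXIIa-dependent, giving a larger absolute response.

1. Lay down pairs of 2 µL spots of fibrillar collagen I at 50 µg/mL. Rinse after an hour, put about 500 pM TF on the downstream spot, and block.
2. Pilot several TF coatings with vehicle and corn trypsin inhibitor (CTI). Choose one where vehicle fibrin develops chiefly in the last four minutes of the run. Support for this approach is thin and results conflict between groups, so confirm a CTI response yourself. If there is none, change the TF level before interpreting any doses.
3. Allocate each donor's blood to vehicle, your concentration series, CTI at 40 µg/mL from collection, inactivated factor VIIa at 1 µM, and both reference blockers.
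4. Just ahead of the chamber, mix ten parts blood with one part buffer containing 63 mM CaCl₂ and 32 mM MgCl₂.
5. Capture platelets and fibrin every two minutes, counting only fibrin signal brighter than platelet-bound fibrinogen. Record onset too.
6. Verify that TF hastens fibrin, that inactivated factor VIIa reduces it, and that dual blockade exceeds either single blockade.
7. For every donor, concentration and surface, take Δ = vehicle coverage − inhibited coverage. Report baselines and Δ(with TF) − Δ(without TF), avoiding percentages of near-background values.
8. Plot Δ on collagen/TF against concentration, and choose the lowest concentration consistently on the plateau, with CTI as a benchmark.

Expect some fibrin to remain at that plateau, since TF still drives coagulation. Keep the coating and shear fixed for the patients, because the choice may not transfer to heavier TF coatings, soluble TF, venous flow or static plasma tests.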